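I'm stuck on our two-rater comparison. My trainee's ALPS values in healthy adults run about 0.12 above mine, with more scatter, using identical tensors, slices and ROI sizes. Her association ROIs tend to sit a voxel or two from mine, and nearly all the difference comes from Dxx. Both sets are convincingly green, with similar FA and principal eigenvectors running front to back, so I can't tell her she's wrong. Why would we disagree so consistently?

My best bet is that her association ROIs catch left-right crossing fibres, probably by sitting slightly more lateral, where subcortical fibres mix with the superior longitudinal fasciculus. Those fibres raise Dxx directly. Colour and principal eigenvectors show only the dominant direction, and FA barely changes, so your checks would miss them. Roughly 10% crossing fibres in the association ROIs could explain your gap. Sampling the edge of that crossing zone would also explain her greater scatter.

The other possibility is that you sit more medially, nearer the corona radiata, or that you differ from front to back along the tract, where the fibre mixture also changes. Medial mixing should raise your Dzz as well, so it fits a difference confined to Dxx less well.

To find out, divide the middle tensor eigenvalue by the smallest (λ2/λ3, using b ≈ 1000 s/mm²), since crossings raise this ratio. Black out voxels above 1.8 on a copy of the colour FA map. The cutoff is empirical, so confirm that it darkens known crossings and spares coherent tracts, then fix it.

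Overlay both sets of masks in about ten participants, including the largest disagreements, and see whether hers catch more black voxels. Plot the ALPS difference against the signed offset, counting lateral as positive in both hemispheres. Then step an ROI across the green band one voxel at a time, recording Dxx, Dyy and Dzz. A climb in Dxx towards her position would support crossings. If your data support fibre orientation distributions, look for a larger left-right lobe in her voxels. If the offsets aren't lateral, repeat the sweep from front to back.

She needn't be wrong, because "place it in the green" allows both answers. Agree on a rule that fixes position, such as the centre of the green band, on the same left-right line as the projection ROI, with both ROIs clear of black voxels. Choose it with ALPS values hidden. Then independently repeat about 20 fresh scans and report absolute agreement ICC and Bland-Altman limits, since a correlation would hide the offset. Report ALPS from ordinary placement too, because the mask misses small or shallow crossings and, as λ2/λ3 resembles ALPS itself, lowers the index partly by construction.

If the bias persists, use template ROIs checked on the darkened map, or one blinded rater throughout. I wouldn't subtract 0.12, as that leaves the extra scatter.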